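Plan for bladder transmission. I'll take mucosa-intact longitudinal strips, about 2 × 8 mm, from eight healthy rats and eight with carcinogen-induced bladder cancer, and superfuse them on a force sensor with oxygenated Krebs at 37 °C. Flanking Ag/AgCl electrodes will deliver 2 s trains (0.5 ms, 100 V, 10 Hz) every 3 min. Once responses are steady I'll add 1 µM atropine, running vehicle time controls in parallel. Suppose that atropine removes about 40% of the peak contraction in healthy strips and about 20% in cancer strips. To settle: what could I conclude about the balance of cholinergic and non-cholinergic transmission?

Field stimulation fires the intramural nerves, which release acetylcholine onto muscarinic receptors and ATP onto P2X1 receptors. Atropine at 1 µM blocks essentially all of the muscarinic component, and the remainder in rat bladder is mainly purinergic.

Could the pulses be driving the muscle directly and inflating that remainder? Selectivity depends largely on pulse width. Smooth muscle has a long membrane time constant and generally needs pulses of several milliseconds or more, whereas 0.5 ms is a standard width for nerves. The 100 V sounds high, but much of it is lost across the electrodes and fluid. To dilute a 40% atropine effect to 20%, direct excitation would have to supply about half the contraction in cancer strips, which is implausible with these pulses. The usual 1 µM tetrodotoxin at the end should leave very little response.

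The contractions can therefore be read as nerve-mediated. After correction for any drift in the vehicle controls, transmission is about 40% cholinergic and 60% non-cholinergic in healthy strips, against 20% and 80% in cancer strips. If this is consistent across the eight rats per group, cancer shifts the balance towards non-cholinergic transmission, roughly halving the cholinergic share of peak force at 10 Hz.

These are proportions, so I'll compare the absolute atropine-sensitive and atropine-resistant forces to see which component changed. Desensitisation with α,β-methylene ATP would confirm how much of the remainder is purinergic.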